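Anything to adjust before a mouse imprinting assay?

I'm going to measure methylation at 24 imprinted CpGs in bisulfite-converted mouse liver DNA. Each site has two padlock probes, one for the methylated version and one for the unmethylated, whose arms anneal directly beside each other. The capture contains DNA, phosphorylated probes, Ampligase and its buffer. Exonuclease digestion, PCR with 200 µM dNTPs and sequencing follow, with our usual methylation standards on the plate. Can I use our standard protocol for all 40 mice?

Most people would simply run the standard protocol, and here that is right.

You may come across advice to keep dNTPs near 50 nM for padlock capture of converted DNA. It concerns probes with a gap of about 100 bases, which Stoffel fragment has to fill before Ampligase can close the circle. In those reactions, 500 nM can give a smaller share of insert-containing reads than 5–50 nM, although it differs among labs and users need to check their own material.

Your arms meet at a nick, and ligase alone seals it. The capture has no polymerase and no dNTPs, so there is no level to adjust. Your correct products also have nothing between the arms, so don't borrow a filter that discards such reads as empty. The 200 µM in your PCR comes after the circles have formed, and should stay as it is.

Hybridize, ligate, digest and amplify as you normally do. At each site, divide the methylated-probe count by the total for both probes, and calibrate against your standards. Go ahead with all 40 mice.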